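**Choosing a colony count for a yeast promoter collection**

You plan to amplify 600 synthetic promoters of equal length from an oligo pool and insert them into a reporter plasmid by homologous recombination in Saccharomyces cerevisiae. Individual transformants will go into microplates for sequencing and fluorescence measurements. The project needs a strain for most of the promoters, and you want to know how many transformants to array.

Sequence plasmids from the plated transformants, and base the colony count on those frequencies. Cloning can badly skew a balanced pool of equal-length inserts. This is established for oligos of about 300 bases put into E. coli by digestion, ligation and heat shock, where forecasts from the PCR product overshoot by roughly ten percentage points to nearly half the pool. Those figures may not carry over to yeast recombination, but do not count on the change of method to protect you.

1. Spread the transformation over several plates, and reserve some for picking.
2. From the rest, scrape many more colonies than you expect to array, and recover their plasmids.
3. Sequence these inserts and the original amplicon, adding as few PCR cycles as possible.
4. Subsample both datasets to the same depth. Calculate each promoter's read fraction, p, and assign zero to any that is undetected.
5. Estimate q, the fraction of picks that will carry a single, error-free insert. For N picks, average 1 − (1 − qp)^N over all 600 promoters. Do this for each dataset across a range of N.
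6. Find the N at which the colony curve meets your target. Treat it as an estimate, since reads also depend on colony size and plasmid yield.

A gap between the curves reveals skew without telling you what produced it. If only the amplicon curve reaches the target, do not try to pick your way out, because severely depleted promoters will seldom turn up. Reclone by combining several fresh transformations, aiming for far more independent transformants than picks, and repeat the check. If that falls short, try resynthesizing the depleted promoters as a smaller pool. Neither repair has been shown to work, so start arraying only when the colony curve meets your target at a number you can handle.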